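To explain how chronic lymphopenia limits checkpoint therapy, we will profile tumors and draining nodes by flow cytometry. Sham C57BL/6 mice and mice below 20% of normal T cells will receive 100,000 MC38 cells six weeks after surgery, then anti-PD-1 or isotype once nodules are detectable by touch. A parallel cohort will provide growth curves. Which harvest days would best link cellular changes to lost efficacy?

The harvests are meant to explain a failure, but the conditions place little strain on the component expected to fail. A diminished resource affects the outcome only when it becomes limiting. Until then, one can catalog large differences in its abundance that have no consequence.

Against nodules this small, the residual T cells may deliver a good response to anti-PD-1. You could find sparse nodes alongside well-controlled tumors on every harvest day, and wrongly infer that T-cell numbers are irrelevant to therapy.

Monotherapy can leave severe lymphopenia invisible in growth curves, so settle the treatment setting before booking the cytometer. Pilot both hosts across starting volumes that include 100–200 mm³. Experience with tumors that large differs between laboratories, and antibody alone may prove sufficient in yours.

If it doesn't separate the hosts, treat all arms at 100–150 mm³ with 12 Gy locally and 4 mg/kg cisplatin on day 0, followed by 10 mg/kg antibody or isotype on days 2, 5 and 8. Verify that shams benefit and depleted mice lose that benefit. Under that regimen, harvest separate mice on days 6, 9 and 12, and record absolute numbers of CD44-positive, PD-1-positive CD8 cells in the draining nodes.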